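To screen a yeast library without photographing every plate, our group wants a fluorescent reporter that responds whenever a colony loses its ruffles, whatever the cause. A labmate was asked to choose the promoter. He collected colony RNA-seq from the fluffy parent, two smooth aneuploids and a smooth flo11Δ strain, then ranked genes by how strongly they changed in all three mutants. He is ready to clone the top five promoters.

Hold the cloning, because these promoters may report Flo11 loss and miss other smooth colonies. Deleting FLO11 disturbs many genes, even regulators upstream of it, and aneuploids that repress FLO11 can echo that pattern. Smoothness alone may move very few.

First profile a smooth strain with FLO11 expression largely intact. Try cis3Δ, verifying both properties on the screening medium, as support for it is narrow. Keep only promoters that respond about equally there and in the other smooth strains. If none qualifies, photography remains the safer screen.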